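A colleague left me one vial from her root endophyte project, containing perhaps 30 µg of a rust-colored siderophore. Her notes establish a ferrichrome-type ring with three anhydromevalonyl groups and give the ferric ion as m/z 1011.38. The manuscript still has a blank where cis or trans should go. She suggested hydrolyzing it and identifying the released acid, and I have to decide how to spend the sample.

Hydrolysis can wait. My first impulse is to fragment 1011.38, but either isomer would give much the same picture while iron is bound. What I really need is the bare ligand.

I'll try a third of the vial, since the removal conditions come from a larger scale. It gets excess 8-hydroxyquinoline in water at 60 °C for half an hour, then five chloroform extractions, and the aqueous phase goes over C18. Seeing [M+H]⁺ at 958.47 will tell me it worked. I'll fragment that in the trap at around 35% normalized energy and bracket the setting.

What would convince me? For trans, I want a busy spectrum with an intense 828.399, meaning that hydroxyornithine (130.074 Da) has left the ring while all three acyls stayed. Peaks at 716.35, 759.39 and 629.31 would back that up. For cis, I expect mainly 112.052 Da steps down to 846.42, 734.37 and 622.32.

I mustn't trust a faint 828, because cis gives 828.410 by shedding acyl and water. I'll measure the loss near 100,000 resolving power. Few compounds underpin this rule, so I'll write "assigned by MS/MS" and find standards if the answer is unclear.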